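It is easy to conclude that the protein p53 resists oxidation when peroxide barely cross-links it. But cells grown in low glucose do show the cross-links. Plentiful glucose probably fuels their removal, and switching to buffer during treatment comes too late.

Similarly, yeast's ADH2 promoter can be judged feeble in minimal-medium cultures that have run out of glucose and are consuming ethanol, although it is strong in cells grown on ethanol. Protein synthesis is possibly limiting. Both verdicts mistake prior culture for an intrinsic property.

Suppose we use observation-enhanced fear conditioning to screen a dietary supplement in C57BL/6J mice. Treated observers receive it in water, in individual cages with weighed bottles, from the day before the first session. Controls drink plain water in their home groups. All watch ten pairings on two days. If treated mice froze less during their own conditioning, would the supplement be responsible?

The groups differ in upkeep as well as treatment, and upkeep has aftereffects that identical testing leaves intact. Housing stands where glucose history stood, and could make an inert supplement appear to suppress fear.

We could not tell. Isolation from 24 hours before observation itself weakens fear acquisition in this strain, through an unknown mechanism. Repeat as follows.

1. Keep all observers in stable groups of about four for two to four weeks.
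2. Assign supplement by cage, with several cages per treatment.
3. Return observers to their cagemates between sessions.
4. Hold each alone for only about 15 minutes before conditioning.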